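An immunologist trained on mice would take it for granted that B cells lack CD4. In rat spleen, however, most B cells of the marginal zone carry it, so counting CD4-positive lymphocytes as T cells gives too many.

Developmental biologists meet something similar when they call Foxl2-positive, Sox9-negative cells ovarian granulosa cells. In sex-reversing mouse gonads, a distinct supporting-like population expands and meets the same description. Both definitions fail in a setting that contains an unanticipated bearer of the markers.

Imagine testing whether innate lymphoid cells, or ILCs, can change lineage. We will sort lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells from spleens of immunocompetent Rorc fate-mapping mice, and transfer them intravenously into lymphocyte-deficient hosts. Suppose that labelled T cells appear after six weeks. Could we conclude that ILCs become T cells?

The claim requires our definition to admit just one cell type, since anything else admitted will lend ILCs its abilities. In place of the rat B cells and the gonadal bystanders, we have labelled αβ T cells that have downregulated CD3 and TCRβ together. Their recovery and expansion could look exactly like conversion.

So we could not. Apparent T cells can supply roughly 40–80% of this gate, and CD5 reveals them. Stain it separately, sort positive and negative fractions, and compare their Trac transcripts with T cell and non-T-cell controls. Transfer each fraction on its own, calling only the CD5-negative one ILCs. If contamination is responsible, the T cells should come mainly from the CD5-positive fraction.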